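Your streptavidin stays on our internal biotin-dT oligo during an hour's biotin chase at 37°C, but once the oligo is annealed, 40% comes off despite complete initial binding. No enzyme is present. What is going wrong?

Most likely the duplex is weakening the streptavidin's hold. Streptavidin can stay bound to standard internal biotin-dT on a flexible single strand yet dissociate appreciably after annealing, probably because the short linker holds the protein against the helix. Initial binding still looks complete because anything that falls off rebinds until you add free biotin.

To keep this oligo, switch to traptavidin, which releases biotin about ten times more slowly. The other fix is a longer spacer, for example an internal amino-dT coupled to NHS-PEG4-biotin, or a supplier's equivalent. Check that it still blocks your enzyme, since a longer tether can make bypass easier. Either way, retest retention on the duplex at your assay's temperature and duration.

Also make sure you anneal before adding streptavidin, because heating the complex can damage it. Bind with excess protein, around 5 to 10 tetramers per biotin, to limit bridged species that confuse the gel.

To confirm the cause, chase the single strand and freshly bound duplex side by side in the same buffer, sampling at 0, 10, 30 and 60 minutes. Include an end-biotinylated duplex if you have one. Progressive loss from only the internal duplex supports linker strain. Loss that is already present at zero suggests handling or electrophoresis, so run the gel cold. If all of them now lose protein, try fresh streptavidin.

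If you must keep both this oligo and streptavidin, shorten the assay or work at 30°C. Always measure displacement against a time-matched no-enzyme control, since spontaneous loss looks like removal by the enzyme. For long time courses, use a covalent block such as an M.HpaII adduct, though this can stabilise the duplex and slow unwinding in its own right.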